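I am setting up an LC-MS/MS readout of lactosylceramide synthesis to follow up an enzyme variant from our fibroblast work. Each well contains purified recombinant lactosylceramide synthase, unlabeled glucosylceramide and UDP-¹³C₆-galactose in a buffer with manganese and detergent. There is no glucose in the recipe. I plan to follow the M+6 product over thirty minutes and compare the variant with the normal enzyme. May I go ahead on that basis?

Yes, your design is appropriate. Glucose matters when living fibroblasts must build lipids from labeled galactose. There, restricting it reportedly lowers labeling, and cellular epimerization makes M+12 the main labeled form. Your wells contain purified enzyme with both substrates supplied, so nothing depends on cellular fuel, and the glucose unit in the acceptor stays unlabeled. Keep your buffer and monitor the singly charged product at unlabeled m/z + 6.02. Include an internal standard and a no-enzyme blank, then compare initial slopes per amount of enzyme within the linear range.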